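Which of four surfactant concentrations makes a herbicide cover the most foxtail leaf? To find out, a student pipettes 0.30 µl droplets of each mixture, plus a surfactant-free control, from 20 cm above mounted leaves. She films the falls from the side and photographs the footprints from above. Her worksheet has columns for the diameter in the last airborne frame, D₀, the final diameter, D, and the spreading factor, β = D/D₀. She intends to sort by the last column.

The telling detail is that D₀ comes from pictures of pipetted surfactant solution. Such droplets can enclose air, which an outline counts as though it were liquid.

**Question 1. Why might sorting by β select the wrong mixture?**

Bubbles increase D₀ without supplying more liquid, and they tend to be commoner at higher concentrations. For a given footprint, an air fraction φ multiplies β by (1 − φ)^(1/3), so a half-air droplet scores about a fifth too low. Thus β can decline while coverage rises. The error is systematic and can hide behind small error bars.

**Question 2. How should she obtain the ranking?**

She should rank by wetted area, keeping volume and release height equal because size and speed both interact with concentration. First, she calculates the diameter of the liquid alone, Dₗ = (6V/π)^(1/3), which is 0.831 mm. Next, she searches the airborne frames for bubbles and flags droplets that exceed Dₗ by more than the control scatter, estimating φ = 1 − (Dₗ/D₀)³ for each.

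She then traces the area A from above at one fixed time after spreading stops. Where only a side view is usable, πD²/4 approximates a circular footprint. Finally, she orders the mixtures by A and reports what each concentration step adds, since gains may taper. If she needs a unitless value, she uses √(4A/π)/Dₗ.

**Question 3. How can she check the answer, and how far does it extend?**

She should plot D₀, bubble frequency, A and β against concentration. A rising D₀ alongside a falling β points to the denominator. Oversized droplets without visible bubbles call for weighing a batch to verify volume. She should also rerank using only bubble-free droplets, because bubbly ones can burst as films and wet extra leaf. Where D₀ agrees with Dₗ, β remains valid.

These checks matter because the bubble evidence is qualitative and covers one surfactant on one species. Her ranking does not establish nozzle performance, retention or weed control.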